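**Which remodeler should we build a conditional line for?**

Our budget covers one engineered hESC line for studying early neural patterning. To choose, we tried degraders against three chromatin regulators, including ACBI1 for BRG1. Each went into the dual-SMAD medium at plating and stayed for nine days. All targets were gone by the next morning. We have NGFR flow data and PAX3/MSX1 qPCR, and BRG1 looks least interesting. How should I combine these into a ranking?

Hold off on ranking, because your schedule can make an early regulator look irrelevant. BRG1 depletion begun a day before induction can produce crest and dorsal markers that dosing at induction misses. Your next-morning blots leave the first hours uncovered, and chromatin may respond later still.

Repeat with each degrader started on day −1 in pluripotency medium, using 0.5 µM for ACBI1. Confirm target loss and preserved OCT4 and NANOG at plating, then dose daily.

On a tight budget, use five arms: vehicle, day −1 through day 9, day 0 through day 9, day −1 to day 0, and day −1 to day 3. These test onset separately from duration. Check that protein returns after washout.

Rank on the continuous pretreated arm against vehicle. Score NGFR-positive cells lacking both SOX2 and PAX6, and keep the transcripts as a separate score, since they can respond to shorter exposure.

The one-day lead is not established for your other targets, so try a longer one too. If ACBI1 wins, confirm by SMARCA4 knockdown, as it also degrades SMARCA2 and PBRM1.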